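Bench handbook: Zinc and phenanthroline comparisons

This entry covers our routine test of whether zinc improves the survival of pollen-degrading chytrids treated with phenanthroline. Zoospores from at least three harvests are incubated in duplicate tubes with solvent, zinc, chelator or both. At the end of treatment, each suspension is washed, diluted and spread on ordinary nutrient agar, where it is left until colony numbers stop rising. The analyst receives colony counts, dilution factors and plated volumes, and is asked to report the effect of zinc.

Compare the colony counts directly. Extra work is needed when growth is scored with the chelator still present, because spores that are alive but arrested then resemble dead ones. Those assays need a change to plain medium and a second measurement about four days later. Our spores have been washed and allowed to form colonies without chelator, so the counts already reflect their ability to recover.

1. Confirm from the worksheet that all tubes had the same inoculum, washes and final volume. Unequal losses would otherwise look like differences in survival.
2. Select dilutions with well-separated colonies, because merged colonies lower the count. Where even the least diluted sample gives none, report the detection limit.
3. Calculate colony-forming units per millilitre as colonies multiplied by the fold dilution, divided by the millilitres plated. This puts all tubes on one scale.
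4. Compare zinc alone with solvent. If zinc reduces the count, lower its concentration next time, since its toxicity could mask a benefit.
5. Compare chelator alone with solvent. If the counts match, there was no detectable loss for zinc to prevent, and a higher dose is worth trying. If neither chelator group yields colonies, use a lower dose or shorter treatment.
6. Average the duplicates and divide the combined-treatment value by the chelator-only value within each harvest. Pairing allows for differences in spore quality, and a ratio above one favours zinc.
7. Calculate the mean log ratio and its confidence interval across harvests, since these are the independent replicates. If zeros occur, use a count model that accounts for harvest and the amount plated.
8. Report the effect on colony-forming survival without adding another incubation. Avoid claiming a zinc-dependent target, because the metal may simply have bound the phenanthroline in the tube.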